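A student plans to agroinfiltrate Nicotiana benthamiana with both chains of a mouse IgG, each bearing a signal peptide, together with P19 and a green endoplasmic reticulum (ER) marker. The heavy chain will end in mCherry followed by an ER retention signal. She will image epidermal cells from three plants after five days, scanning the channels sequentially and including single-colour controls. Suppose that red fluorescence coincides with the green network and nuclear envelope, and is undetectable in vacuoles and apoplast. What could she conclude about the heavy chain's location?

The signal peptide directs the heavy chain into the ER, and the C-terminal retention signal allows it to be retrieved from the early Golgi. A network together with a nuclear ring is the expected pattern, because the nuclear envelope is continuous with the ER. Sequential scanning and single-colour controls guard against mistaking green bleed-through for colocalization.

The microscope detects mCherry, so could this be tag that has been cut off the antibody? Released mCherry would keep the retention signal and could also label the ER, so the image alone does not prove that the fusion is intact. However, to give the wrong location, cleavage would have to remove the tag from most heavy chains while they were still in the ER or early Golgi. Those compartments are comparatively mild environments for proteins. Extensive antibody proteolysis in leaves occurs mainly further along the pathway, particularly in the apoplast and vacuole. Fusion protein delivered there should leave red fluorescence even after cleavage, because mCherry tolerates acid and resists proteases fairly well, and she sees none. A little clipping in the ER would leave the interpretation unchanged.

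She can reasonably conclude that, five days after infiltration, the tagged heavy chain resides predominantly in the ER of these epidermal cells, including the nuclear envelope. The retention signal is behaving as intended, with no detectable accumulation in the vacuole or apoplast.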